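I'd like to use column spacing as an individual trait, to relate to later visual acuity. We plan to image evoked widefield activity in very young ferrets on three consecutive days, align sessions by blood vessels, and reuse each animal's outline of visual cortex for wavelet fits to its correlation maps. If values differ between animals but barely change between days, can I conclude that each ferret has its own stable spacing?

Best answer: Something besides the brain is unique to each subject and fixed across sessions, namely the boundary you draw. When a fitting routine finds little pattern inside a boundary, its answer may depend on the boundary instead, and will repeat beautifully. If your maps are broadly correlated, as evoked interneuron maps tend to be before eye opening, your reused outlines could generate both the individual differences and the stability. You would then be relating acuity to your own tracing.

Wavelets return realistic spacings even from blank maps, probably by fitting their borders, so reliability can't support your conclusion alone. Give each ferret's outline a uniform correlation, fit it exactly as you fit the data, and see whether those values reproduce your ranking of animals. Average the three days and test real against uniform values, paired by ferret. Treat spacing as a trait only if they differ and the maps show recurring patches.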